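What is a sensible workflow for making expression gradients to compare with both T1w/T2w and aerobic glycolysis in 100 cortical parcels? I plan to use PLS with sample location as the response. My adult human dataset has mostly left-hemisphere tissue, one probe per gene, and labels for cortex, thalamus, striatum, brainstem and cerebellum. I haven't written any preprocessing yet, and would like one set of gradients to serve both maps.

**Best answer:** Your data contain several very different classes, and your outcomes belong to just one. That invites treating the rest as contamination. But when a model is asked what changes with position, differences between classes can be signal. If one trend runs through them all, the widely separated classes help establish its direction, even for use inside a single class.

Your classes are brain structures, and the faint gradients of cortex probably continue through the others. Learning them from cortex alone tends to give a poorer account of both your maps, so you would credit expression with too little. This comes from one atlas, where the extra samples may be part of the explanation, and it isn't established for PCA.

Fit the PLS to all five labels, and leave the cortical selection until projection. Begin by correcting donor effects with the structures pooled, which preserves their differences. Use the absolute value of x to fold the hemispheres together, and standardize all three coordinates. Choose the number of components by repeated tenfold cross-validation, then refit on the full set. Look for roughly rostral-caudal, dorsal-ventral and medial-lateral patterns.

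Now interpolate the cortical scores by distance weighting, average them in your 100 parcels, and fit each map on all the gradients together. Use spin tests for significance, and bootstrap the R² difference against a cortex-only PLS to see what you gained.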